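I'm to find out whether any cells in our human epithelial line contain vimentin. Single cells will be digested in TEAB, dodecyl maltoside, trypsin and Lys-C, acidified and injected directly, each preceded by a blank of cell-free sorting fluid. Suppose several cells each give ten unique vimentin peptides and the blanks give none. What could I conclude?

Carryover is the obvious objection, but clean preceding blanks would answer it.

I notice that nothing holds reactive side chains in a known form, and molecules that change form can escape a search. Such digests can lose their cysteine peptides, probably through disulfides or oxidation. Dithiothreitol in the mix, followed by acid without alkylation, can recover them, although results vary between labs and anyone seeking coverage should compare with and without it.

To mislead me, though, that loss would need my conclusion to rest on something missing. Mine rests on peptides found, and losing others cannot create ten vimentin matches. I could conclude that those cells contain vimentin, so I'll run the digest as written.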